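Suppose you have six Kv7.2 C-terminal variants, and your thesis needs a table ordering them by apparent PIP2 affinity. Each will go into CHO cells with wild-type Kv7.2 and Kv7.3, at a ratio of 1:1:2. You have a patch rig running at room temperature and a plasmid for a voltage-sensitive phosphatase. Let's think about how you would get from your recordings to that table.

The customary move is to switch on the phosphatase and put the slowest channel at the top, but decay speed alone can't tell you how tightly a channel binds. Take A337T and A337G, in Helix A. Under these very conditions, their currents decay roughly three to five times more slowly than wild type, so they would rank high. Yet they need more PIP2. They carry less than half the normal current, and boosting PIP2 synthesis closes the gap.

So your first and most important job is to measure requirement in its own right. Record current density at +40 mV for each variant and wild type, with and without PIP5K, which makes PIP2. Keep it in picoamperes per picofarad, because normalizing each cell to its own maximum hides a low start. Check that wild-type current rises.

Next, activate the phosphatase at +100 mV for ten seconds and watch recovery at −20 mV for thirty. Wild type should fall within seconds and return along an S-shaped curve. Give decay and recovery their own columns.

Now compare. A slow variant with normal basal current and little gain from PIP5K still fits tighter binding. One that starts low and catches up needs more PIP2. One that stays low calls for trafficking and conduction checks, since even a pore mutant mixed with wild type can be partly rescued. For the ranking itself, apply PIP2 analogues to excised patches at a series of concentrations.

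Is adding PIP5K guaranteed to settle things? No. It doesn't rank affinity, and prolonged expression could change channel number, a complication that excised patches avoid. Even the A337 mutants are only partly rescued when expressed alone, and we don't know whether other residues follow their pattern.

Build your ranking from the patches, then. Until you have them, enter any slow variant that starts low and catches up as "greater requirement, slowed response, affinity unranked."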